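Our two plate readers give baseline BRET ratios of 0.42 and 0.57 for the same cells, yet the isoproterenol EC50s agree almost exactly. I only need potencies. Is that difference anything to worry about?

No, that difference is nothing to worry about, and you can use the potencies from either reader. A raw BRET ratio depends on the instrument's filters, detector sensitivity at each wavelength and gain settings, so the same cells routinely give different baselines on different machines.

Those differences mostly rescale or shift the response axis, which leaves the midpoint of the concentration-response curve where it was. Your matching isoproterenol EC50s are good evidence that this is all that is happening, and there is no need to adjust the readers to agree.

A few habits will keep the results comparable:

- Read each complete curve on one instrument with fixed settings, and avoid pooling raw ratios between readers.
- Subtract the vehicle ratio from the same plate. If you want to overlay curves, express them as a percentage of that plate's maximal isoproterenol response.
- Fit each experiment separately and average the pEC50 values, since potency errors are roughly symmetrical on a log scale.

Keep an isoproterenol curve on each plate as your running reference, and look into the instruments only if its potency starts to differ consistently between them. For weak partial agonists, choose whichever reader gives the larger response relative to well-to-well scatter, which won't necessarily be the one with the higher baseline.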